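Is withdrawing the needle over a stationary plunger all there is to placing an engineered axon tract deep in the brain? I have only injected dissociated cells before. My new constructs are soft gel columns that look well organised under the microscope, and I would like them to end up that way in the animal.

Brain tissue can enter a descending needle even when the bore is just 420 µm. Suspended cells have no architecture to lose, but your column can be compacted before release starts. Placing it flush with the opening still leaves it pinched against the plunger.

Keep the tip closed until it arrives. Take snug, thin polymer tubing, long enough to grab above the skull and with room to slide upward. Heat-seal one end, trim the seal to 0.5 mm, and give the seal three lengthwise cuts for venting and tearing. Practise in gel until it withstands entry but pulls open easily.

Slip a sterile sheath over the loaded needle, open the dura, and go to depth. Secure the needle, tug the sheath upward to rupture it, then withdraw both while a separate arm holds the plunger.

You pay with a track about 150 µm wider. The benefit has not been quantified, so compare cleared, thick slabs from a few immediately euthanised animals with your preimplantation images, checking the axons as well as the gel.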